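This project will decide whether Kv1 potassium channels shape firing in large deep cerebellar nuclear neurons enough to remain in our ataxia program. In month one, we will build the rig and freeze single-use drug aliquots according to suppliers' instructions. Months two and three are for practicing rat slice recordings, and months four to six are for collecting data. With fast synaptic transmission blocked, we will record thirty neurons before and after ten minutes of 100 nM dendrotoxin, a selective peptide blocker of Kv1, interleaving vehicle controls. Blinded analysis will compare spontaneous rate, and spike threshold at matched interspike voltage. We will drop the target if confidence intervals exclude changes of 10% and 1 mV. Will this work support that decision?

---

Dropping the target would rest on seeing no change, so what matters is whether you could get that result even if Kv1 is important. Noise is unlikely to mislead you. With thirty paired recordings and a standard deviation of 1.5 mV for the change, the 95% interval is about 0.6 mV either way, or 0.8 mV after subtracting a similar vehicle group. Noisier data would simply leave you undecided. Nor am I worried about indirect effects, since synaptic blockers remove fast network input, vehicle controls track rundown, and matching voltage limits threshold shifts from sodium channel inactivation.

The nominal dose is also sound, because 100 nM is well above what sensitive Kv1 channels require. But dendrotoxin is a peptide, and less forgiving than a small, stable blocker. Your aliquots will be three to five months old during data collection. Single use avoids repeated thawing, but recommended storage for reconstituted peptides is often only one to three months. Moreover, 100 nM of a 7 kDa peptide is just 0.7 micrograms per milliliter, so tubing and glass can adsorb a substantial share. Whatever remains has ten minutes to diffuse into heavily myelinated tissue.

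If too little active toxin arrives, treated cells will look just like vehicle cells, and your intervals could sit tightly around zero. On a new rig, with no established response to this drug, nothing would distinguish that from Kv1 being unimportant.

As written, the work could support keeping the target, but I am confident it could not justify dropping it, even though the toxin may well be fine. Keep the peptide dry until shortly before use. Then, throughout data collection, interleave a positive control using the same aliquots, tubing and exposure time. Principal neurons of the medial nucleus of the trapezoid body are suitable, because dendrotoxin converts their single spike during a current step into repetitive firing. If they respond and your cerebellar intervals exclude both margins, you can reasonably drop dendrotoxin-sensitive Kv1 channels.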